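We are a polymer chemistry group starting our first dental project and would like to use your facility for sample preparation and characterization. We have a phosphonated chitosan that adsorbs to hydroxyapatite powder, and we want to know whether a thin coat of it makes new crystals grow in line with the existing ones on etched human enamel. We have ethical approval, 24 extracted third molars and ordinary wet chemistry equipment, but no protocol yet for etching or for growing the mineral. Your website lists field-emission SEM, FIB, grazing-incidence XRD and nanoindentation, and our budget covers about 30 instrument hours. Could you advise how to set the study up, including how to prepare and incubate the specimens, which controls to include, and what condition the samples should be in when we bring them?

Compare slabs within each tooth, and pilot with four teeth first. Cut four slabs per crown under water, polish to 1 µm, varnish a reference strip, etch with 37% phosphoric acid for 30 seconds, then rinse and sonicate. Assign them to etched only, mineralized without coating, unmodified chitosan, and phosphonated chitosan.

Apply polymer at about 1 mg/mL for 30 minutes and rinse, using the same solvent throughout, since acid etches enamel. Incubate at 37 °C for seven days in 10 mL per slab of a simple artificial saliva: 1.5 mM calcium chloride, 0.9 mM potassium phosphate, 130 mM potassium chloride and 20 mM HEPES at pH 7.0, changed daily. Stand slabs upright so precipitate cannot settle on them.

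Avoid concentrating the medium to save time, since spontaneous precipitation may hide a working coating, even with trace fluoride. Check that it stays clear for 24 hours at 37 °C without enamel. If it precipitates, or all incubated groups carry disordered deposits, lower calcium, phosphate or pH and retest. If growth is sparse, incubate longer or add 1 ppm fluoride to all incubated groups. Then repeat with eight to ten teeth.

Allow roughly 12 hours for SEM of surfaces and fractured sections, including the pilot, five for grazing-incidence XRD, nine for FIB and four for indentation. Cross sections matter most, although proving lattice continuity requires TEM of a FIB lamella.

Bring specimens rinsed, briefly sonicated and labeled by tooth, with disinfection records. Imaging and XRD pieces should be air dried without sputter coating, and indentation pieces moist with flat, parallel backs. Talk to us before cutting so we can agree on dimensions and preparation.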